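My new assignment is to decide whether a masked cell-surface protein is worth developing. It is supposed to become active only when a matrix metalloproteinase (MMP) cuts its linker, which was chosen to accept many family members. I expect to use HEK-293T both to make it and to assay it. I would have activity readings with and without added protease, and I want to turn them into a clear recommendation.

Leaving out the enzyme won't give me a protease-free condition. These cells bring their own MMPs to production and to the assay, and can unmask nearly all of a protein like this. With only my two readings, I could condemn a design that works.

Since other groups' results are mixed, I need a number for our cells. I'll add a mock, an unmasked protein and a twin construct with an equally long 3C protease linker, keeping amounts matched. My measure of leak will be (undigested − mock)/(unmasked − mock), and I'll set an acceptable limit beforehand. I also need to see activity come back on digestion, or low leak means nothing.

If I'm under the limit, I'll recommend development with our present cells. If the 3C twin leaks as well, I'll ask for a better mask. If the MMP construct alone leaks, I'll titrate marimastat across both stages, taking it away before any intended digestion. That gives only partial relief, so if I'm still over the limit, I'll make and assay the protein in cells lacking MMP-2, -11, -15, -16 and -17, and base my recommendation on that run.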